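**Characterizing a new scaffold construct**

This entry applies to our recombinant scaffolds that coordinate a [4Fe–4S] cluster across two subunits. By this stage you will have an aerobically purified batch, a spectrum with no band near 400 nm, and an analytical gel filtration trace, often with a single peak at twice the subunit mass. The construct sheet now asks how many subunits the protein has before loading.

Do not copy the answer from that trace. Adventitious metals, including colorless zinc, can occupy the shared cysteines and hold an entire batch in dimers. Neither reductant nor a sharp peak excludes this.

1. **Strip an aliquot.** Keep it overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Everything else depends on emptying the site, so do not substitute a short EDTA treatment. Save material from before and after for elemental analysis.

2. **Size both aliquots.** Use the same calibrated column, degassed reducing buffer and loading concentration, because dilution alone can separate weak dimers. Monomer appearing after treatment points to a metal link.

3. **Replace the bridging cysteines with alanine.** Monomer with and without chelator places the link at those residues. Check the fold by circular dichroism or NMR, since misfolding also disrupts dimers. Delete any second cluster site separately to learn whether the bridging site is sufficient.

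4. **Restore the cluster.** Remove the chelator, which would compete for iron. Incubate anaerobically overnight with 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide, then desalt and size again. Colored dimer beside colorless monomer shows that the cluster drives pairing, provided the mutant stays monomeric. Plan for only about half to convert.

5. **Assay iron and acid-labile sulfide promptly.** Bridging clusters can decay within hours even without oxygen. If only dimers carry cluster, clusters per dimer = (bulk iron per two subunits)/(4f), where f is the fraction of protein in dimers. Subtract clusters at other sites to obtain bridging occupancy.

When the results agree, record an apo monomer and use stripped protein for transfer assays. A dimer that persists through mutation and verified metal removal probably has a true protein interface, which is common.

This procedure rests on limited in vitro evidence with the metal unidentified, so analyze your saved samples. Partner proteins may alter the state in cells.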